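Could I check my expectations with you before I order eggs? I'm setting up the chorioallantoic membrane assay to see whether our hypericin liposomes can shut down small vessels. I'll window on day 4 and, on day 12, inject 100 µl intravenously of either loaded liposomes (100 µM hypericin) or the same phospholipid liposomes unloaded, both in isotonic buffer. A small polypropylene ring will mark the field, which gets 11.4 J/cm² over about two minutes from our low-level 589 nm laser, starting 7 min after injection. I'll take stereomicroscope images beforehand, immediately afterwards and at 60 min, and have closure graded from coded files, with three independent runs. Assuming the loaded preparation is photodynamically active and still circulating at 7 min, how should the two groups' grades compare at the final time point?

What catches my eye is the wavelength. Hypericin absorbs well at 589 nm, but so does haemoglobin, which is why yellow lasers are used to coagulate vessels. So could your light close them without any drug?

Your dose spread over two minutes works out at about 95 mW/cm². Thermal closure needs blood to be heated by tens of degrees, and vascular lasers manage that by delivering a comparable fluence in milliseconds or less, before the heat can escape. Yours arrives many thousands of times more slowly, and a small vessel sheds heat into the wet tissue around it within milliseconds. I'd roughly estimate warming of a few degrees at most, in a membrane that is already cooling while it is out of the incubator. That won't coagulate anything.

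Would the injection change that? A 100 µl bolus is a noticeable addition to a day 12 circulation, but it is isotonic and usually tolerated, and plain phospholipid absorbs essentially nothing at this wavelength. Your unloaded group also gets the same volume, lipid, ring and light, so any slight disturbance from those is shared and can't account for a difference between the groups.

At 60 min, then, the hypericin group should have clearly higher closure grades. With drug still in the blood at 7 min, singlet oxygen will be generated right beside the endothelium, causing constriction, thrombosis and stasis. I'd expect capillaries and the smallest vessels in the illuminated field to go first, while larger ones may narrow but keep flowing. Closure will probably be more evident at an hour than in the images taken immediately afterwards. The unloaded group should stay at or near the bottom of the scale, looking much as it did beforehand.

You can put that difference down to the hypericin, so go ahead and order the eggs.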